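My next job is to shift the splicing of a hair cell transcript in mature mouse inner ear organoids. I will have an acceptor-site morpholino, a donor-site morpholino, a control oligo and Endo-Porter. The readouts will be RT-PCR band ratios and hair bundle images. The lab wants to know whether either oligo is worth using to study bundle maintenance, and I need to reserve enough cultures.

My instinct is to harvest after two days, but I know of a reason to allow longer. In day 180 human retinal organoids, skipping keeps increasing across four weeks. That is established for just one oligo, exon and line, so in mouse ear tissue it is something to look for.

I'll begin with a short screen at 25 to 250 µM. If one candidate works and the other matches control, I can choose straight away. Those concentrations are for screening only, since toxicity grows over that range in retinal organoids.

For the bundles, I'll borrow the retinal schedule as a first attempt: 10 µM with 6 µM Endo-Porter, every week for four weeks. I need age-matched cultures on control oligo, plus untreated ones as a lactate dehydrogenase baseline. Replicate RT-PCR at weeks 1 and 4 will tell me whether skipping accumulates here.

Could one dose do? Even in retina, it's unclear whether the rise survives washout. I'll add an identically fed arm, washed thoroughly at 48 hours, to find out for our cultures. Meanwhile, I'm reserving enough to dose weekly and judge at week 4.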